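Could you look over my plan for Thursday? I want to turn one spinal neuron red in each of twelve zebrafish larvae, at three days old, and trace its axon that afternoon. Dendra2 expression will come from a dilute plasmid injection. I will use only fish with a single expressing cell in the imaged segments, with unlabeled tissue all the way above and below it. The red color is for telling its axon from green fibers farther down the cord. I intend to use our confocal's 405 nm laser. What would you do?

A red trace arises when light converts Dendra2 in a cell body and the converted protein spreads into its processes. Since 405 nm light also converts protein above and below the focus, densely labeled tissue can yield red neighbors whose axons get credited to the target. That is when simultaneous blue and red illumination is worth comparing.

Your fish have no expressing cell above or below the target, so there is nothing else there to mark. Scan a small region inside the soma at 405 nm until it is clearly red, let the color fill the axon, and trace it as planned.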